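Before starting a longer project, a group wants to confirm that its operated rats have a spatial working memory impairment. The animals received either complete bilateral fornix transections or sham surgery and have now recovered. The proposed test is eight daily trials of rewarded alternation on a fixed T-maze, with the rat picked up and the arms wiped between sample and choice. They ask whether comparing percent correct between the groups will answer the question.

Use the fixed T-maze and compare the groups as proposed. The reason follows from what produces an alternation score.

A rat chooses correctly when it retains something useful about the sample, whether that is its location, its direction, or the features of the arm. The gap between groups thus reflects what was lost, less whatever the remaining cues let the rat recover. Under partial silencing, that recovery can conceal the loss, which is the reason for adding pretrained trials with the maze rotated between runs.

These rats have complete, permanent transections. Such lesions usually impair alternation plainly even with every cue available, so the standard task should reveal the deficit. Rotation would add apparatus and training without being needed to detect it.

Habituate the rats, balance left and right samples, and keep delay and handling equal, with the tester unaware of surgery. Calculate each rat's accuracy as 100 times correct choices divided by completed trials. Compare groups with the rat as the unit, report the difference with a confidence interval, and verify the lesions histologically at the end.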